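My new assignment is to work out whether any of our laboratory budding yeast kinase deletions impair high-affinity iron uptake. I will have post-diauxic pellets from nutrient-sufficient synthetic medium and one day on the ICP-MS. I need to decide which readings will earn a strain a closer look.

I cannot rely on iron alone. In cells grown this way, faulty uptake can leave iron and copper looking normal while molybdenum rises, sometimes twofold. I will flag high Mo as well as low Fe or Cu, accepting that nobody has shown this beats other screens. Mitochondrial trouble is the main alternative for a high-Mo hit, so I will weigh chelator sensitivity, iron-regulon induction, iron or copper rescue, and glycerol growth with and without those metals together. A kinase deletion with high Mo and ordinary iron stays on my shortlist.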